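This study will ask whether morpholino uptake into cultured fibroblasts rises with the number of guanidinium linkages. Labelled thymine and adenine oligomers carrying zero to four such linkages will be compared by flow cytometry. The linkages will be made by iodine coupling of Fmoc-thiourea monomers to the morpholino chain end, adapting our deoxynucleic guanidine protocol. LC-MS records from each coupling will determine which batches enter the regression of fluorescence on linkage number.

The regression requires full-length oligomers, so we will replace the protocol's 2,2,6,6-tetramethylpiperidine (TMP) with N-ethylmorpholine in large excess. Although hindered, TMP competes with the secondary morpholino amine for the carbodiimide, making its adducts the dominant byproducts. Those losses would compound in the most highly charged oligomers. Tertiary N-ethylmorpholine forms no stable adduct, and an excess boosts coupling while preserving Fmoc.

Because the best loading is unsettled, we will pilot 5, 10 and 20 equivalents in dichloromethane and adopt the plateau. Only purified batches with the expected mass will enter the uptake analysis.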